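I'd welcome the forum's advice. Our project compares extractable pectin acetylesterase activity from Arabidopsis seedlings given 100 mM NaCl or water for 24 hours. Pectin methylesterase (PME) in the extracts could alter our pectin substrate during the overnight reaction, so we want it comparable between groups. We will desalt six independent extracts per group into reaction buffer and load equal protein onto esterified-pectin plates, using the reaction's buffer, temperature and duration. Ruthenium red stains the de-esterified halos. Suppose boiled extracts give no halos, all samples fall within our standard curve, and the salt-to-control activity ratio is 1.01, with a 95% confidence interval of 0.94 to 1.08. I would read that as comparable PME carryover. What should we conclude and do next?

Your reading depends on whether the plate reports the PME activity that your overnight reaction will actually experience, so that is where I would push.

Salt carryover comes to mind first, because cations affect PME activity and its binding to pectin. However, both groups are desalted into the same buffer, which removes that explanation. Salt treatment might also change the mix of isoforms or inhibitors, so that extracts match in a short standard assay but diverge at another pH or over a long incubation. You have used the reaction's own buffer, temperature and duration, so that objection largely falls away too.

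Could the halos agree just because the assay is insensitive? Halo size grows roughly with the logarithm of activity, which can hide differences. But your samples lie within the standard curve, and your interval describes the activity ratio, so that compression is already accounted for. The blank boiled extracts argue against staining from carried-over pectin or chemical de-esterification.

I also wondered whether acetylesterase itself could generate the signal. Ruthenium red binds the free carboxyl groups exposed when methyl esters are removed, whereas deacetylation exposes hydroxyl groups. It should therefore not create halos directly. An indirect effect on PME access, or different isoform diffusion through the gel, is conceivable, but it would have to cancel a real PME difference almost exactly. Nothing here suggests such a coincidence.

That leaves precision. With six independent extracts per group, your interval runs from about 6% lower to 8% higher activity after salt. This is positive evidence of similarity, much stronger than merely failing to find a difference. PME may still modify the substrate, but you needed it to do so comparably in both groups, and your question concerns extractable activity, so enzyme left in the wall is beside the point.

I would conclude with good confidence that PME carryover is comparable under your reaction conditions. Proceed to the acetylesterase comparison with these desalted extracts at equal protein, and report the PME ratio and its interval alongside the result.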